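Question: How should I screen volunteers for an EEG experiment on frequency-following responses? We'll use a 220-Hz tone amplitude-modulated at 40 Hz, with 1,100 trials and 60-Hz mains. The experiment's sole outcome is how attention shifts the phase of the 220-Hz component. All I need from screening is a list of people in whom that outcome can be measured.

Best answer: The obvious screen is a peak at 220 Hz. A single compulsory feature can mislead when some of the cases you want lack it, as when demanding two DNA fingerprints from Listeria discards resident strains that yield only one. Indeed, some healthy listeners follow a modulated tone detectably only at a sideband, so a count of responders should include clean sidebands.

Your outcome, though, is the carrier's own phase. Someone responding only at 260 Hz has a real response, but still gives you no reliable phase at 220 Hz. Your list would be unchanged.

Test 220 Hz alone against 20 neighbouring noise bins, and shortlist those whose power ratio exceeds 3.23, the ordinary 0.05 criterion.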